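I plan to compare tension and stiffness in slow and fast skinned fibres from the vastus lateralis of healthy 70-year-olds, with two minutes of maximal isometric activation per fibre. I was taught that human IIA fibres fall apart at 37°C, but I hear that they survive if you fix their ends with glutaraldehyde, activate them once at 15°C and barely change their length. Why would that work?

Handled that way, human type I and IIA fibres withstand roughly three minutes of maximal isometric activation at 37°C, and about 95% are usable. The reason is unsettled. Secure ends and tiny movements may limit mechanical damage, while the case for the cool activation comes from bench experience. Brief heating, solution composition or skilled handling could matter more.

Copying the whole procedure preserves whichever step helps. Fix and clip the ends, activate and relax at 15°C, then make your two-minute recordings at 37°C, measuring stiffness with oscillations of 0.05% of fibre length.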